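Skimming, I would take dark Purkinje cells for uninfected ones. But in sparse neuronal labelling, a dilute driver vector must switch on a fluorescent one, and a dilution suited to hippocampus can leave infected cerebellar cells unlit, probably because they need more driver.

Likewise, yeast with partly restored wall chitin can grow normally on rich medium with a moderate dose of calcofluor, a dye that inhibits chitin-rich cells. More dye risks inhibiting unrelated mutants, so one changes the medium. Both tests can turn "less" into "none".

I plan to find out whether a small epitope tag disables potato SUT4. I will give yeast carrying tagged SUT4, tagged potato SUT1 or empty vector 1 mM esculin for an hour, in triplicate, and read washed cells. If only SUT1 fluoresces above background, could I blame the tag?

I too am borrowing a dose from an easy responder, and such doses can hide a harder one entirely. SUT1 is my hippocampus and SUT4 my Purkinje cell, so I might discard a good construct.

Even untagged, low-affinity SUT4 can match empty vector at 1 mM, probably through low occupancy. Reports conflict, so I must check mine. Unlike the calcofluor case, raising the dose is the remedy, though I still need a specificity control. I will run tagged SUT4, untagged SUT4 and empty vector at 8 mM, pH 5, judging the tag only if untagged SUT4 clears background and 20 mM sucrose reduces its uptake.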